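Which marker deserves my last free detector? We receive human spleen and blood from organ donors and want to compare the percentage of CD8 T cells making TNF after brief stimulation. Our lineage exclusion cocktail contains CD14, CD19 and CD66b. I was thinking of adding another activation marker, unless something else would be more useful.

Accepted answer: Spend it on CD14, removing that antibody from the cocktail. In liver, some true CD8 T cells bear CD14, seemingly borrowed from myeloid cells, and make more TNF. Blood has few, so if spleen behaves similarly, your cocktail would selectively understate splenic responses.

Evidence for spleen is thinner, and even liver results are mixed, so check freshly stained cells. Gate single, live CD3-positive, CD8-positive lymphocytes before viewing CD14. Report TNF for the whole population and each subset. The gap between the total and CD14-negative responses is that donor's exclusion error.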